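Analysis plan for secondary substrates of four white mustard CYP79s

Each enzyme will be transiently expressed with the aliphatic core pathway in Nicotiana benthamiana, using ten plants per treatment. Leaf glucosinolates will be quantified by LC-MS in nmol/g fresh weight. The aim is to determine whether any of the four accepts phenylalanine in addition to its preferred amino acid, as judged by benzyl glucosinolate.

Background benzyl glucosinolate in these leaves can vanish when an active CYP79 is introduced, so subtracting a no-CYP79 control could cancel a genuine minor activity. We will therefore tabulate concentrations as measured, labelled with the pathway, alongside that control and CYP79D2, which does not accept phenylalanine. All treatments will share downstream strains and doses, and detection limits will lie well below background.

Candidates significantly above the no-CYP79 control will be reported as increasing the product. Those level with it will be classed as unresolved and referred for direct enzyme assay.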